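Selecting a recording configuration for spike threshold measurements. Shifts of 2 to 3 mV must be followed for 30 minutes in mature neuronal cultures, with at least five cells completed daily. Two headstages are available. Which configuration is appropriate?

Use perforated patch in current clamp, with one electrode per cell. Whole-cell dialysis can shift threshold over 30 minutes by as much as your effect.

1. Tip-fill 3 to 5 MΩ pipettes with clean potassium-based internal, then backfill with about 200 µg/mL amphotericin B, made fresh every two hours and kept dark. Include a dye to reveal rupture.
2. Allow 15 to 30 minutes for access to stabilize below about 30 MΩ. Patching two cells in parallel makes five a day realistic. Seal both before starting either baseline, since an approach can mechanically trigger a calcium wave that temporarily lowers a neighbor's threshold by about as much as your effect. Perforation time covers recovery, but wait ten minutes after any further attempt, even a failed one.
3. Block fast synaptic transmission, hold near −65 mV, and keep temperature constant. Use an agar bridge reference to limit drift.
4. Every 20 to 30 seconds, evoke a spike with a 2 to 3 ms pulse, adjusted so the spike begins after the pulse ends. This removes bridge error, which reaches 2 mV with only 10 MΩ at 200 pA.
5. Sample at 50 kHz and define threshold at a fixed slope, such as 20 V/s. Interleave vehicle controls, and reject cells with over 1 mV of offset on withdrawal.

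Two electrodes on one soma, one injecting and one recording, are better if you must measure during large currents, but yield will suffer. If perforation proves unreliable, use conventional whole-cell with time-matched controls.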